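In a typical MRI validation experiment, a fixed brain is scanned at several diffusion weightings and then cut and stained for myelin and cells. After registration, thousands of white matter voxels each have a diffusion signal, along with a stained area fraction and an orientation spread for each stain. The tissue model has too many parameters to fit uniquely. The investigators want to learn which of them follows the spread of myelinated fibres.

**1. Most people would first regress the signal on myelin dispersion by itself. What should they expect?**

They should expect a confident verdict that extra-axonal space is replacing axons, even if fibre spread really corresponds to orientation dispersion. Voxels with scattered fibres usually have less myelin, so the slope mixes two effects. Both reduce anisotropy, and the decision rests on the spherical mean, which dispersion cannot move. Even a small contribution from density can tip it.

**2. How should the analysis be done?**

Examine the correlations among the four stain metrics, and summarise every shell by its l=0 and l=2 invariants. Then take the decisive step of fitting Y = Xβ with an intercept and all four centred metrics at once. The myelin dispersion coefficient now describes voxels of equal density. Cell-stain dispersion belongs in this model but cannot stand in for it.

Form Δy = βδ, with δ the metric's range from percentile 0.1 to 99.9, and bootstrap the voxels for its covariance C.

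Sample roughly 20,000 plausible parameter sets for the tissue. Perturb one parameter at a time, balancing any increase in a fraction with a decrease in another. Learn how the signal derivative's mean μ and covariance Σ depend on baseline, and read them off at the intercept. Evaluate Δy ~ N(aμ, a²Σ + C), integrate over change sizes a of either sign, and scale the candidates' scores to total one.

**3. When does the winner deserve belief?**

It must reproduce the measured pattern, judged by an overlay plot and chi-squared distance. Probabilities are relative and noisy measures count for little, so a bad match can approach 100% and should be labelled unexplained. Support for the approach is still narrow, so rerun each metric alone in your own tissue, where a changed winner reveals shared variance. Unstained structures and simultaneous parameter changes remain beyond its reach.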